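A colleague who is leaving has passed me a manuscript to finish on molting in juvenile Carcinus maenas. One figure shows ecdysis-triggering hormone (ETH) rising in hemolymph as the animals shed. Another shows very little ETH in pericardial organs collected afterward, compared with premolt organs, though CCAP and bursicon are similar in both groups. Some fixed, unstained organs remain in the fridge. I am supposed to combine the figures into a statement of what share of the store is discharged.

These figures support different claims. A rise in blood ETH can demonstrate secretion, but it cannot certify that the organs were emptied. For that I need to know what was dissected.

ETH is packed onto the anterior and posterior bars by the branchiocardiac veins. The ventral trunks have hardly any. Because the organ turns glassy and fragile at the molt, my colleague could have collected mostly trunks, and that alone can look like a loss of around 95%. CCAP and bursicon are spread throughout, so both would miss the damage. Having two references is no help when neither shares the target's distribution.

I will start with the fixed organs, double-labeling whole mounts for ETH and each reference to see where they lie. Then I will ask whether the extracted organs were scored for intact bars. The fridge specimens cannot vouch for them. Without such records, the paper gets recovered amounts, a sentence saying that stage-dependent tissue loss may account for the difference, and no percentage from 1 − (after/before).

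Going further needs fresh juveniles. I would inspect the bars before extraction, discard on anatomical grounds only, publish the discards for each stage, and specify that values are per organ. Within one stage, I would set whole organs against purposely trimmed ones. Should trimming reproduce the figure, its unscored samples cannot show depletion. Then I would compare confirmed whole organs taken right before and right after shedding, reserving some for staining to distinguish emptied terminals from absent ones. Whether the store truly shrinks is still an open question.

The blood figure needs checking too. Staging must be fine enough to catch a peak of about 2 nM just before full emergence, gone within two hours, and the immunoreactivity must co-elute with synthetic ETH on HPLC or it may be inflated. Last, I will calculate concentration × juvenile hemolymph volume, taking 1 nM as 1 pmol/ml. Since clearance is omitted, this shows only whether the store was big enough.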